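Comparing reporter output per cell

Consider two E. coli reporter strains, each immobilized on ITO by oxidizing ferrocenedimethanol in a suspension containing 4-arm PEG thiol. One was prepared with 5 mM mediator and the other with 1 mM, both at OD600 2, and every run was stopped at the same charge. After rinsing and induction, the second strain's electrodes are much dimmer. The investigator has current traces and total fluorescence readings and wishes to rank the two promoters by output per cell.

The ranking requires the number of cells on each electrode, and matching charge does not match that number. Below about 2 mM mediator, charge can accumulate while very little gel forms, even at modest cell densities. The dim electrodes may simply hold few bacteria.

The likely reason is that cells reduce the oxidized mediator, which returns to the electrode and carries current without crosslinking PEG. Gel grows only when oxidant arrives faster than it is diverted, so extra time helps little when the rates nearly balance. Prepare the films again as follows.

1. Start both strains at 5 mM mediator and +0.8 V. This matters most, and a higher potential is unlikely to substitute for mediator.
2. Hold cell density and the delay after loading constant, since settling increases capture without changing thickness.
3. Label about 0.1% of the PEG with a fluorophore distinct from the reporter. Measure thickness in confocal stacks of rinsed gels, and count cells using a marker independent of induction.
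4. If less mediator is needed, test 0.5–5 mM for 10–120 s with cells present. Plot thickness and cell count against Q = ∫I dt separately for each concentration.
5. Compare runs of equal charge, noting mean current density, Q/(area × time). Where charge rises but thickness stays flat, add mediator. Gelation with similarly sized inert beads in place of bacteria points to cellular interference.
6. Once safely above the threshold, set thickness with time. At 5 mM, expect about 60 µm in 60 s, growing roughly with the square root of time and rarely exceeding 100 µm.
7. Divide background-corrected fluorescence by the cell count in the same region, then rank the promoters.

Diversion by cells is inferred, and the threshold rests on one E. coli formulation with runs up to two minutes. Repeat step 4 if the organism, mediator or electrode changes.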